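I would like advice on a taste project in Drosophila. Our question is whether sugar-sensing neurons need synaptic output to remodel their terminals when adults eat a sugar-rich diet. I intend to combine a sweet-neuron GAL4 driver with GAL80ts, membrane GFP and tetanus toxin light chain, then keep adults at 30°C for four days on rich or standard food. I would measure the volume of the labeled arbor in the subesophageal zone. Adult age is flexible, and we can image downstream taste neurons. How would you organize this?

Build the experiment around two checks, namely whether the axons are intact and whether their output is blocked. In fly olfactory receptor neurons, tetanus toxin can damage axons even when expressed only in adults. That makes injury a risk to test for in your taste neurons. Volume alone would not distinguish an injured arbor from one that failed to remodel.

1. Rear the flies at 17°C. Carry an inactive-toxin genotype through every step, so that you can separate toxin activity from the effects of warming and expression.
2. Pilot your 30°C schedule beside a gentler one. A workable olfactory recipe holds adults at 17°C for eight days, then shifts them to 27.5°C for about four days of treatment. The suggestion that older flies and cooler induction suffer less is anecdotal and comes from one olfactory driver, so do not assume that it transfers.
3. Test the block under each schedule by imaging downstream responses to sugar. Your driver might be too weak to silence at 27.5°C, and healthy axons that still transmit cannot answer your question.
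4. Code the images and inspect the axons for beading, breaks and missing branches. Measure raw arbor volume on both diets. Normalizing each genotype to its own standard-food group would hide any baseline shrinkage.
5. If both genotypes show damage, look into heat, overexpression or genetic background. If only the active-toxin flies do, try older adults or cooler induction, and test the block again.
6. If the damage goes away only when transmission returns, cross-check with another silencing method before attributing any change in the arbor to silencing.

Run the diet experiment with the mildest induction that demonstrably blocks output. If that proves to be 30°C and the axons are intact, keep your original schedule.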